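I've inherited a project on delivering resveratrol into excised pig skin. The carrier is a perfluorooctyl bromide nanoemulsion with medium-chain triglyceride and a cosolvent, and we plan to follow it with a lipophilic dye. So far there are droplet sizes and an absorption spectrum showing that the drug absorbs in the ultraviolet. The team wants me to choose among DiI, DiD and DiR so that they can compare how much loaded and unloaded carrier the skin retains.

I can't approve a dye just because the drug absorbs somewhere else. They will share a cramped oily layer, where aggregation, displacement, static quenching or degradation could reduce the signal. Curcumin is the warning: in crown ether/olive oil droplets it dims the spectrally distant DiD while sparing the closely related DiR. That knowledge is narrowly based and may not transfer to resveratrol, so I need a direct comparison.

1. Each dye gets two emulsions that differ only in resveratrol. I'll hold oil, cosolvent and processing constant, since oil level alone can change brightness, and repeat the preparations to learn the batch scatter.

2. After resuspending, I'll read three wells each of the neat emulsion and twofold water dilutions down to 1:16. The settings are 549/565 nm for DiI, 644/665 nm for DiD and 750/780 nm for DiR, at one gain per pair.

3. Every dilution yields R = (loaded − blank)/(drug-free − blank). Linearity proves nothing about compatibility, because added water leaves the droplets largely intact.

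4. My choice rests mainly on R being indistinguishable from 1, given the batch scatter. If no dye qualifies, I'll calibrate the two formulations separately. Otherwise we might call a darker carrier poorly retained.

5. Heat stability is a separate question. I'll keep portions at 37 °C for 72 hours, read them on the same day as chilled portions, and report percent loss as 100 × (1 − warmed/refrigerated).

6. I'll sample the top layer for droplet size and fluorine NMR signal, resuspend, and sample again. Perfluorooctyl bromide at 30% w/v can settle fully within about three weeks. Settling tends to accompany fluorescence loss, though it isn't known to cause it.

If we reformulate, I'll make new pairs. I'll also tell the team that equal brightness in a plate does not guarantee it in tissue.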